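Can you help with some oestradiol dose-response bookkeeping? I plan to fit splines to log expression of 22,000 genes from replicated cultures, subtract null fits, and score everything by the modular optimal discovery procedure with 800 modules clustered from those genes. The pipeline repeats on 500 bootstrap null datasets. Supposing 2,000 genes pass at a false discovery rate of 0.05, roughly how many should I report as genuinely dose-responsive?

My first worry is that each gene helps build the modules used to score it, so noise could be learned as a pattern and then rewarded. With 22,000 genes in 800 modules, an average module holds about 28 genes, and a gene could noticeably influence a small one. That would matter if the observed data enjoyed this advantage and the null data did not. But you repeat the pipeline on every bootstrap dataset, which I take to include the clustering, so null genes also get to help build their own modules. The optimism appears on both sides of the comparison. To turn 100 false calls into 200, the bootstrap would have to understate the null tail by about half, and reusing the data gives me no reason to expect that here.

Next I wonder whether 500 bootstraps resolve that tail. Pooled across genes, they supply 11 million null scores. Your cutoff corresponds to a p-value of roughly 0.005, leaving tens of thousands of null scores beyond it, which is ample.

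Then I think about what else touches the cells. The ethanol or DMSO carrying the oestradiol can alter expression, phenol red and serum contribute oestrogenic activity, and plastic adsorbs some steroid. A constant oestrogenic background or adsorptive loss would mainly flatten or shift real curves, costing sensitivity without inventing responses. Solvent could create false trends if its concentration rose with dose, but matching it is routine, and nothing you describe suggests otherwise.

So I would report about 1,900 genuinely dose-responsive genes, since 2,000 × 0.05 gives about 100 expected false discoveries. I would write, "We identified 2,000 dose-responsive genes at a 5% false discovery rate, of which approximately 1,900 are expected to be true positives." Keep all 2,000 in the list, because the calculation cannot identify the false ones, and further responsive genes will have missed the cutoff.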